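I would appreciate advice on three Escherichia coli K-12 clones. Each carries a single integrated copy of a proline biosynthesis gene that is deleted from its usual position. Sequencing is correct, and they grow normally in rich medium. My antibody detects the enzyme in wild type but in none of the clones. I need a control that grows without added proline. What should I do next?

Most people would try a stronger promoter, but growth may require less enzyme than your antibody can see. A wild-type band does not establish sensitivity to small amounts. Keep all three clones and test washed cells in proline-free medium beside wild type and the deletion, matching starting densities. In three independent runs, use fold growth at a preset time to calculate (clone − deletion)/(wild type − deletion). Accept clones that consistently approach one, with or without a band. I do not know your enzyme's threshold, so let this test decide.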